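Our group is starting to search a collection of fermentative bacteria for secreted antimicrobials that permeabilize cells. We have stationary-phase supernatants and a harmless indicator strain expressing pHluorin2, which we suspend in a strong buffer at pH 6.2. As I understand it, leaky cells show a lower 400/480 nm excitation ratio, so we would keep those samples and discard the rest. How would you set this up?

Fermentation often leaves supernatants acidic and full of lactate. They can dim pHluorin2 until neither excitation peak remains, even after 1:1 mixing with 200 mM MES. Going by the ratio alone, you might discard active samples and pursue inactive ones.

Begin by raising acidic samples to pH 6.2 with NaOH. Incubate them with an equal volume of indicator cells for 30 minutes, alongside sterile medium, fully permeabilized cells, and neutralized producer and non-producer controls.

Collect 520 nm fluorescence after exciting at 400, 440 and 480 nm. In every well, including those you would discard, the middle reading must be lower than the mean of the outer two. Where it is not, withhold a verdict, measure the pH and test again.

For the valid wells, R = F400/F480 gives percent intact as 100×(R − Rpermeabilized)/(Rmedium − Rpermeabilized). Follow up values of 50% or less with fresh, precisely adjusted supernatant.

Evidence for this loss of peaks is narrow, so compare excitation scans using raw and neutralized control supernatants with your own indicator.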